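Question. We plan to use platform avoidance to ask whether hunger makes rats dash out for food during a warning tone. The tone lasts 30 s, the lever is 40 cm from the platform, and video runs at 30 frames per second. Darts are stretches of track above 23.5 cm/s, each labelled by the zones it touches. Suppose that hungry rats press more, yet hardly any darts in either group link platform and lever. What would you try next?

Model answer. The events are cut out of the record by their intensity, and are then used to say where something began and ended. Anything that builds up and dies away crosses a threshold after it has started, and drops back before it has finished. The two ends are exactly what gets discarded.

Here those ends are the rat stepping off the platform and braking at the lever. A dart lasting 300 ms near the threshold covers about 7 cm, so it cannot bridge 40 cm. Food trips will be undercounted, and we might wrongly decide that darting has nothing to do with the extra pressing.

Each dart may be just the fastest piece of a longer journey, so I would relabel the existing tracks before testing more rats. I would take the path from 1 s before onset to 1 s after offset, and classify it as platform, lever, both or neither. A dash for food requires platform followed by lever, so I would also record the order of visits. Since any longer window touches more zones, I would compare these paths with equally long non-dart windows, matched for rat, cue period and starting zone. Counts and speeds would still come from the original darts, and I would report the effect of hunger under both labellings.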